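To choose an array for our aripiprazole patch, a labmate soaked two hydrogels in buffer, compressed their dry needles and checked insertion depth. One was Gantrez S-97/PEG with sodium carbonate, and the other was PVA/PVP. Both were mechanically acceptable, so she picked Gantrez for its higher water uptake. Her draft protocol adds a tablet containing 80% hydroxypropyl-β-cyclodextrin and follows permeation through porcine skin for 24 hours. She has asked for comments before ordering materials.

Her choice is premature, because neither gel has yet met the tablet. A reservoir with this much cyclodextrin can cause Gantrez/PEG tips to stay in the skin when the patch is lifted a day later. Dry measurements give no warning of this, and higher water uptake does not ensure higher delivery. I recommend these revisions.

First, restore PVA/PVP as the leading option, since it holds up better under such tablets when crosslinked with citric acid. The aqueous casting mixture should contain 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid, all by weight. Once dried, it needs three hours at 130 °C.

Second, and most importantly, put both materials in skin beneath the real aripiprazole tablet for all 24 hours. Nobody knows when the damage begins, so a brief exposure could miss it.

Third, give each material a matching control with the cyclodextrin swapped for glucose. This supplies a related sugar without inclusion complexes, while the needles still undergo swelling and peeling. It is only a control, as little drug is likely to cross without the solubiliser.

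Fourth, wipe nothing until both the needles and their insertion sites have been viewed under magnification. What looks like leftover aripiprazole in a pore could be a tip, so she should check the needle that occupied it.

Fifth, record a separate percentage for each replicate, using 100 × needles missing tips / needles present at the start.

Finally, make complete withdrawal the condition for entering the permeation comparison. If a gel fails with cyclodextrin alone, she should suspect incompatibility and abandon that pairing. If its control also fails, she should revisit the cure, the swelling and her handling.

The evidence behind this concern is narrow and gives no failure rate or proven mechanism. Reducing the cyclodextrin or leaving out the carbonate would therefore need the same testing before being accepted as a fix.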